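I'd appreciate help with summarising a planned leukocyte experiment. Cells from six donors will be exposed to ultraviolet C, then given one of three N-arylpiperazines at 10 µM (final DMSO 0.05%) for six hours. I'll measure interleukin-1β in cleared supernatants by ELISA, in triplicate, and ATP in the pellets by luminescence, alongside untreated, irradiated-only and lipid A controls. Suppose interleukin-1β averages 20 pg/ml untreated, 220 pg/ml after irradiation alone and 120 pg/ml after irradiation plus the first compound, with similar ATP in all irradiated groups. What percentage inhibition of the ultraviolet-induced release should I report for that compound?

The quantity of interest is the release caused by ultraviolet, so the untreated baseline must be subtracted. Irradiation alone adds 220 − 20 = 200 pg/ml, whereas irradiation plus compound adds 120 − 20 = 100 pg/ml. Dividing the fall by the full 220 pg/ml would give 45%, but that describes total release, including the basal portion.

One possible concern is that DMSO contributes to the fall, since it can scavenge radicals and dampen cytokine production, and no vehicle control is listed. However, substantial effects on leukocytes generally require concentrations around 0.5 to 1% or above, at least ten times the 0.05% used here. It is also added after irradiation, so it cannot shield the cells or intercept radicals formed during exposure. Including 0.05% DMSO in the irradiated-only wells is sensible, but the solvent is very unlikely to explain a halving.

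Another possibility is that the compound lowers interleukin-1β by killing the cells that make it. That would require substantial cell loss, and the similar ATP across irradiated groups argues against this. Selective loss of monocytes could be obscured in a mixed pellet, but nothing here suggests it.

The figure to report is 50% inhibition of ultraviolet-induced interleukin-1β release, calculated as 100 × (220 − 120)/(220 − 20), at 10 µM over six hours, with no accompanying reduction in ATP relative to irradiation alone.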